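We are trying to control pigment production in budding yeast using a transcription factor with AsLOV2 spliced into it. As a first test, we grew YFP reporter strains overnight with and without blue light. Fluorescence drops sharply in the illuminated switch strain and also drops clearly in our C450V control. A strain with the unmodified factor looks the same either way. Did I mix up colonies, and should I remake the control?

**Best answer:** Such data can arise when a cysteine mutant keeps signaling and hours of reporter accumulation magnify the effect. Overnight, C450V can retain a tenfold or greater response, so your colonies may be fine. The steady unmodified strain argues against light damage.

Build Q513L (full-length phototropin numbering), which disrupts the relay to the Jα helix. This advice rests on limited mammalian-cell evidence, and labs' results vary, so check it in yeast. Look for a background-corrected dark/light ratio near one, with fluorescence similar to your switch strain's in darkness.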